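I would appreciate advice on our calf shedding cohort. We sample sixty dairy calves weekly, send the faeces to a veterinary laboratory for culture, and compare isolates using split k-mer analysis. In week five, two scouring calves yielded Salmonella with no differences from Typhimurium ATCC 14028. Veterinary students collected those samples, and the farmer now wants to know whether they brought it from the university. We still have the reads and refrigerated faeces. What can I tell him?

Tell him the source is unresolved. This widely used control strain has descendants in livestock and the environment that can be identical to laboratory stocks across the core genome. Your match neither implicates the students nor shows that the cultures were contaminated.

Start with the veterinary laboratory's records. Was 14028 in use, and was it handled alongside your samples? Ask the same of anyone else who processed them. At the same time, send fresh faeces to a laboratory that does not keep it. Recovery there would support real shedding, which resequencing your isolates cannot do.

Next, assemble the reads, since a SNP comparison misses gained DNA. After excluding stray DNA and sequencing controls, look for engineered markers, which point to a laboratory, and new natural plasmids or prophages, which favour time outside. You will probably find neither, leaving the question open.

Finally, ask which strains the students handled, investigate feed, water and purchased animals, and confirm the origins of matching database isolates. Keep both calves as provisional cases unless independent evidence indicates contamination.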